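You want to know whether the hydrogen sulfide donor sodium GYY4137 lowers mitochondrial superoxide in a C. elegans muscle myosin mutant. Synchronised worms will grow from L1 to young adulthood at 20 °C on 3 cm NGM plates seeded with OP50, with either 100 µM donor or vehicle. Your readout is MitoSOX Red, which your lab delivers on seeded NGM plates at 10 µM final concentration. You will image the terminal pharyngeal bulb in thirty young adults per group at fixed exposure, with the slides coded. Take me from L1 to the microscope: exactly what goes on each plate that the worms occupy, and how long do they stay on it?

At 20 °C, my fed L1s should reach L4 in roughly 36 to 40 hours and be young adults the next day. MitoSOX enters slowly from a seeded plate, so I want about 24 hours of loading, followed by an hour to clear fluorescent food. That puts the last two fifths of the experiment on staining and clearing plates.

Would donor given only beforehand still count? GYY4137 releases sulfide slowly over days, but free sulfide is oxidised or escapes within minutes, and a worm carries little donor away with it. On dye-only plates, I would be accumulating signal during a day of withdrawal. I have been assuming that withdrawal is the only way these plates could mislead me, as though the dye were indifferent to its neighbours. Yet continuing treatment would put ten donor molecules beside each probe molecule. If that disabled the probe, I would get my hoped-for result without any change in the mitochondria.

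No calculation settles whether it does. That sodium GYY4137 can quench MitoSOX on agar, almost abolishing staining, is something only trying the combination reveals. The evidence is sparse and the reason unknown; worm-free dye plates with and without donor are the simple test. I will therefore separate them and cut the loading time, accepting that I may underestimate a transient benefit.

I will keep L1s on seeded NGM with 100 µM donor or vehicle and no dye for about 54 hours, then wash them three times in M9. Both groups go onto donor-free seeded plates with 10 µM MitoSOX for about six hours in darkness, then plain seeded plates for one hour before imaging. Because loading may be insufficient, I will first confirm that vehicle worms stain above autofluorescence.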